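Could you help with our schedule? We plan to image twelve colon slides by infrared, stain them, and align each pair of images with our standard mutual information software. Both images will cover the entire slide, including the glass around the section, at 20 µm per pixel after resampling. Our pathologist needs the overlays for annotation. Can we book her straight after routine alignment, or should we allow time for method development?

With glass in the images, I first ask whether something other than matching anatomy could decide the score. Rankings mislead when candidates differ in a side trait that feeds them. Choosing the least stunted plants after fungal infection can favour heavily colonised families, probably because both traits go with fast development.

In registration, the trouble comes when a small map can roam over a large scan. It finds partly empty windows where tissue on glass passes for agreement, and restricted mutual information is needed to penalize that pairing.

You, though, are matching an entire slide to itself. Both images contain the complete outline, so there is no small patch to be lured to some unrelated edge, and standard tools suffice for this job. Use your existing software, and book her for straight after routine alignment.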